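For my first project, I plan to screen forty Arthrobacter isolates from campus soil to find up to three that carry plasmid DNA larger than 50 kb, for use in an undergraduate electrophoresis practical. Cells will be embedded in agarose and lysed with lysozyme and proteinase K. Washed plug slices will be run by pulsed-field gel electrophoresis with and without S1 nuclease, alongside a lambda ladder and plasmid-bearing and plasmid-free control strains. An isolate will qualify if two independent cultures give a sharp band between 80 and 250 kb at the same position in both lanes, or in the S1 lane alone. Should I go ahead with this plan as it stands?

The aim is to find up to three usable isolates, so missing some plasmids costs little, whereas a false positive would spoil the practical.

The cells must first lyse inside the plugs. Arthrobacter has a Gram-positive wall and isolates vary in lysozyme sensitivity, but it lacks the mycolic acid layer that makes some of its relatives so difficult. A resistant isolate would leave its DNA in the well and simply fail to qualify. An isolate whose DNA degraded during preparation or electrophoresis would give a smear and also drop out.

Band position must then reflect size. Intact circles migrate anomalously against a lambda ladder, but S1 converts supercoiled plasmids into full-length linear molecules, giving a correctly sized band in the treated lane. Actinobacteria can also carry linear plasmids, whose terminal proteins could hold them in the well. Proteinase K removes those proteins, so these plasmids should run at the same position in both lanes. The scoring rule accommodates both forms.

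A qualifying band must also be unlikely to come from anything else. The chromosome is several megabases long, and random breakage would not produce the same sharp 80 to 250 kb band in two independent cultures. An induced prophage could give a discrete linear band, but most temperate phage genomes fall below this window, making that a remote concern for a teaching sample. The control strains would expose a general failure of the S1 treatment or a systematic artefact.

Finally, enough isolates must carry a suitable plasmid. Large plasmids are well known in Arthrobacter, although their frequency in this soil is a guess. Even at one in ten, forty unrelated isolates would yield about four, with less than a 2% chance of none.

The remaining risk is mainly that of finding fewer than three, which the aim already allows. The plan should go ahead as it stands.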